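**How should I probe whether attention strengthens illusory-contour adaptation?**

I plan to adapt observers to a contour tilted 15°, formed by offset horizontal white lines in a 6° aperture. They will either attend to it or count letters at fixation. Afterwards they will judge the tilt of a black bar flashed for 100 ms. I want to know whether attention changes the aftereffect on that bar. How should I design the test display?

**Best answer**

Start with everything in the adaptor that observers aren't asked to judge, because it can easily vanish when you switch stimulus class. Aftereffects tend to shrink when those surroundings change between adaptation and test, possibly because adaptation is partly specific to its context.

Your contour comes with an aperture full of lines. Put the bar on plain gray, even at the same mean luminance, and transfer could be near zero under both instructions. You might then report that attention does nothing, when there was hardly any aftereffect for it to change.

The bar should sit among lines resembling the inducers. Copy their orientation, width, spacing and luminance, and keep the field luminance and aperture. Remove the offsets, place the continuous lines midway between the adaptor's line positions, and draw the bar on top. For comparison, add uniform gray and short vertical lines with jittered positions, both at equal mean luminance. Measure an unadapted baseline on each background, and subtract its point of subjective vertical from the adapted one. Even matched transfer will be much smaller than a bar-to-bar aftereffect, so pilot its size, then make your attention comparison on the matched background.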